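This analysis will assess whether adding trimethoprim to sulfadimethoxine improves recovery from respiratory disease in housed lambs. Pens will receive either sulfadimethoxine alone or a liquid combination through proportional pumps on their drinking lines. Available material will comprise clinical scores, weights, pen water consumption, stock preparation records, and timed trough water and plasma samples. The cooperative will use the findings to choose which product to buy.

Most analysts would first assay sulfadimethoxine and derive trimethoprim from the label. However, even fresh, uniform stock can deliver the former near target and only about a twentieth of the latter, leaving both groups on practically the same treatment.

We will therefore assay each drug at the troughs and calculate daily doses by summing concentration (mg/L) times intake (L/kg) across intervals. No standard correction will be applied, because evidence across systems is lacking. Conclusions about trimethoprim will require confirmed delivery and plasma exposure, since little reaches weaned lambs' blood even after direct oral dosing.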